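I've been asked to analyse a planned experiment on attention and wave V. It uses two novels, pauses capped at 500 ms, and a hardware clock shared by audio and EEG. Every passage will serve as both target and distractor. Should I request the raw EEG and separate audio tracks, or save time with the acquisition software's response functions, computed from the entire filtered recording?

Clock drift would normally bother me, but the shared clock removes it.

What matters is that the automatic route pools every moment, including moments that excite a different generator. When that generator is slow and sensitive to the task, deconvolution can deposit its activity at lags where I would credit something else.

For me, those moments are the pauses. Half a second is enough for attention-dependent cortical offset and onset responses, which smear into a baseline shift across zero lag. I could call that brainstem attention, and finished averages wouldn't let me go back and exclude the pauses.

So I'll request the raw files. I'll find silences over 490 ms in each track, zero the EEG during either talker's, and deconvolve both from the same masked data. I'll check that the negative lags agree before comparing wave V. I'll also insist that the repeated passages stay, because merely balancing narrators would leave story differences in the result.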